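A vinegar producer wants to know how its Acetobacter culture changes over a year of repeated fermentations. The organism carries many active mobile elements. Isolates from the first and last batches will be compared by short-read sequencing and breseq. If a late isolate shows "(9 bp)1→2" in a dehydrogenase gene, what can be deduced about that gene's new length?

Treat the call as a probable kilobase-scale insertion, and resolve it by flanking PCR and Sanger sequencing. Slippage duplicating t bases adds t. An insertion sequence of length L duplicating the same target adds L + t. In Halobacterium, breseq can report only t for either event, so the call cannot determine L. Whether Acetobacter data behave likewise is unsettled, but active elements justify this default. A reference amplicon of length R becomes P = R + t + L, giving L = P − R − t. Measure P on a gel, sequence the product, and report the gene's length from that result.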